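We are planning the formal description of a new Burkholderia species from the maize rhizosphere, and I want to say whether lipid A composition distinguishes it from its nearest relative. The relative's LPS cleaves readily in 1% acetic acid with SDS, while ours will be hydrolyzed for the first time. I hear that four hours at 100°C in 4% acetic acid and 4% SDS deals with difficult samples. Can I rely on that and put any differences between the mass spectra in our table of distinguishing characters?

That treatment does release lipid A from a Burkholderia pseudomallei strain that resists the ordinary hour in 1% acid. Without stronger treatment, such LPS stays uncleaved and wastes both sample and instrument time. Your organism may or may not behave that way. I would regard the recipe as a usable option, without assuming that it beats other strong treatments or that the extra acid, detergent and time are all needed. Applied blindly, it could also put an acid artifact into your species description.

Begin with small portions of both LPS samples in 1% acetic acid and 1% SDS at 100°C for one hour. Compare equal treated and untreated loads by silver-stained SDS-PAGE. The relative should lose its O-antigen ladder, or its intact band if it is rough. If yours does too, stay with those conditions.

If yours persists, double both reagents to 2% and heat at 100°C for about four hours, withdrawing an aliquot for the gel each hour. Move to 4% (w/v) of each, with the same sampling, only if that fails. Note the lowest strength and earliest time that clear the intact LPS.

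Escalation calls for two further checks. First, hydrolyze an independent LPS preparation in 1 M (6%) acetic acid at 100°C for 1.5 to 4 hours and compare the spectra. A close match is reassuring, although two hot acid treatments can inflict identical damage. Second, put the relative through both the standard and the stronger conditions, and look for losses of 80 Da for phosphate, 131 Da for aminoarabinose, or whole acyl chains. If stronger treatment removes the relative's aminoarabinose, for example, its absence from your spectrum cannot serve as a distinguishing character.

Process the main sample under the gentlest conditions that clear the gel, and enter in the table only the differences that the treatment does not account for.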